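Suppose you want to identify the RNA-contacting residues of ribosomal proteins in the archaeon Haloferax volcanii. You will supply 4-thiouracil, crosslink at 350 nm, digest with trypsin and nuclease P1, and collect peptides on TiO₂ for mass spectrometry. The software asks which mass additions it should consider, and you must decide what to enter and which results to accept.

Question 1. Which addition does P1 lead you to expect, and why might it be insufficient?

P1 generates 5′-monophosphates, predicting +306.0253 Da. Yet in yeast labelled and crosslinked this way, two lengthy P1 digestions and TiO₂ give +385.9916 Da as the most often identified adduct. The difference is a second phosphate, residing mainly on the nucleotide.

Question 2. Will that form also lead in Haloferax?

You can't tell from yeast, so test it. Search with both masses and then with only the lighter one, allowing two missed trypsin cleavages at a 1% false discovery rate. Look for extra matches that are well covered by fragments.

Question 3. What should you accept?

First check where the extra phosphate lies. On a serine, threonine or tyrosine that isn't the crosslinked residue, it marks a crosslinked phosphopeptide. If you cannot locate it, compare lambda phosphatase and mock treatments before interpreting the match. Keep +306.0253 Da regardless, and keep +385.9916 Da for this dataset provided it adds convincing identifications.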